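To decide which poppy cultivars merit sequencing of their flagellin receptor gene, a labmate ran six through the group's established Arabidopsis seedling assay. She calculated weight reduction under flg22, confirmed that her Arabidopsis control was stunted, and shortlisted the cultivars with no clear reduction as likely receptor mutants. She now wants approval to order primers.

Poppy seedlings that perceive flg22 can show little or no growth inhibition when their medium contains 1% sucrose. The group's recipe contains exactly that, so her shortlist may consist of plants with working receptors. The stunted Arabidopsis does not settle the matter, because sugar does not hide its response.

The primers should wait until she has retested all six in sucrose-free liquid MS. She should expose at least eight seedlings per treatment to 5 µM flg22 or water for five to seven days, on two independent occasions. As the sugar explanation rests on little evidence, she should include a 1% sucrose set with the same salts and replacement schedule.

She can then compute percent inhibition, 100 × (1 − mean treated weight / mean mock weight), without pooling cultivars, media, or runs. Responders typically end up about a quarter lighter. Any cultivar reproducibly inhibited without sucrose comes off the shortlist. Those left should have their reactive oxygen burst measured in leaf discs with luminol, and cultivars lacking that response too are reasonable candidates for sequencing.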